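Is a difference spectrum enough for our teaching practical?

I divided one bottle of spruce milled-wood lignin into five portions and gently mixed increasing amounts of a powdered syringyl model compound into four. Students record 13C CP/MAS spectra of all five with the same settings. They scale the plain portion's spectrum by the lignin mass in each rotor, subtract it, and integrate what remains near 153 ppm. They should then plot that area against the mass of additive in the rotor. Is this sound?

A hasty verdict that these areas must be too low would be wrong. That worry applies when softwood stands in for hardwood guaiacyl lignin: its mismatched 153 ppm shoulder probably removes real syringyl signal, roughly halving syringyl/guaiacyl ratios. Hardwoods are better handled by constrained peak fitting.

All your lignin came from one bottle, so students remove exactly the shoulder that each mixture contains. Keep calculating mixture minus mass-scaled reference.

Results in this region differ among laboratories, so try it before class, confirming that the plot is linear and passes near zero.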